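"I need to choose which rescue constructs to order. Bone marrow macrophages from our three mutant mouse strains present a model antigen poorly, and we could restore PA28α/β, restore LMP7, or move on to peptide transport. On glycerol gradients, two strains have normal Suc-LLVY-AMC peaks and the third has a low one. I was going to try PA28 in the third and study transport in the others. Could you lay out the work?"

Hold the order until you have blotted all three strains for both PA28 and LMP7. Your two normal peaks exclude neither deficiency. PA28 loss can leave gradient cleavage almost untouched, and cores lacking LMP7 incorporate standard β5 instead. Whether that swap decreases, maintains or increases cleavage is disputed, with no established explanation.

1. Grow wild-type, PA28-deficient and LMP7-deficient macrophages beside your mutants. Results vary among laboratories and support for the PA28 pattern is narrow, so you need to see how known losses behave in your hands.
2. Freeze and thaw the cells in low-salt buffer with 2 mM ATP, about 1 mM MgCl2 and 10% glycerol. Reserve some unfractionated lysate.
3. Load equal protein onto 20–40% glycerol gradients containing ATP and magnesium. Spin at 280,000 g for 20 hours.
4. Incubate fractions with about 100 μM Suc-LLVY-AMC for 30 minutes at 37°C. Find the wild-type peak, expected around 31–33% glycerol, and divide each sample's summed peak activity by the wild-type total. Base any cutoff on control separation and replicate scatter.
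5. Probe every reserved lysate for PA28β and LMP7. This step determines your order. Bear in mind that PA28β can overlook selective PA28α loss or a docking failure.
6. Blot candidate strains for core α-subunits, since fewer cores, like inhibition, can depress activity. Examine assembly on native gels probed for α4, Rpt6 and PA28β.

Order PA28α/β for strains with reduced PA28, even if their peaks look healthy, and LMP7 for those with reduced LMP7, whatever their activity. If the third strain lacks PA28, its clearly low peak suggests a further defect that PA28 alone may not repair. Transport becomes the sensible next question where both proteins and assembly look normal. Partial depletion may behave differently from a knockout, so do not estimate the amount of remaining protein from peak height.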